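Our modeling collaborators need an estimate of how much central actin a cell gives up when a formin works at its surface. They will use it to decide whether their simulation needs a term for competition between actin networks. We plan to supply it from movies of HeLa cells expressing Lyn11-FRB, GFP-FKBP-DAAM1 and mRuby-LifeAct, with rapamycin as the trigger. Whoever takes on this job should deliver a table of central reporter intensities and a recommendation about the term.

1. Record untreated central intensity for each cell, so that you can normalize for reporter expression.
2. Trigger recruitment with 1 µM rapamycin combined with 500 nM latrunculin A. An intact network keeps nearly all the DAAM1 from relocating during an hour of rapamycin alone. The modelers would receive a value near zero and might drop the term for the wrong reason.
3. Follow the cells closely until GFP marks the membrane and actin has contracted to small foci, which is a serviceable endpoint. It normally comes at 15–20 minutes, and the foci are gone about five minutes after forming.
4. Replace the medium with one containing 1 µM rapamycin but no latrunculin, and record without delay, since assembly can now restart.
5. Repeat the pulse and wash with rapamycin omitted throughout. These cells refill their centers with actin and show what recovery alone achieves.
6. At matched times, calculate the fractional deficit as 1 − (normalized central signal with recruitment ÷ normalized central signal in controls).
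7. Send the table, noting that it describes regrowth, and recommend the term if the deficit clearly exceeds the variation between control dishes.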